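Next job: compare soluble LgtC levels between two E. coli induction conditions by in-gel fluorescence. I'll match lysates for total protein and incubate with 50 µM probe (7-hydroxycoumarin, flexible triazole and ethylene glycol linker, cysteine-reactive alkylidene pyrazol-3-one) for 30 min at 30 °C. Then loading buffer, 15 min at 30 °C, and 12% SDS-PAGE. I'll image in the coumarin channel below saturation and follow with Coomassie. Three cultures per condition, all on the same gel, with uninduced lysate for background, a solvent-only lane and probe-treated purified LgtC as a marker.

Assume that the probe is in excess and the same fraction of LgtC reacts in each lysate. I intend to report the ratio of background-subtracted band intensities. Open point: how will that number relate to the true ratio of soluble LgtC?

I first wonder whether cysteine addition could dim the label. It breaks the conjugation of the alkylidene pyrazolone, but the flexible linker separates that group electronically from the coumarin, which is itself a much poorer electrophile. Any brightness change would apply to both conditions and cancel. Only near-total quenching would matter, which is unlikely and would show in my purified LgtC lane.

Could the adduct reverse during the 15 minutes in loading buffer or the hour or so of electrophoresis? Michael adducts can, particularly with DTT or mercaptoethanol, so I would omit those. Still, 30 °C is mild, and identical handling should remove the same fraction from each sample, costing only sensitivity.

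Could the signal flatten at high loading? Roughly 1 µg of a 35 kDa protein is 30 pmol, or 6 µM in a 5 µl band if singly labelled. Across a 1 mm gel, that gives an absorbance of roughly 0.02, too little for appreciable inner filtering.

I therefore expect the background-subtracted ratio to approximate the true ratio of soluble LgtC per unit of total protein, provided both bands are clearly above background. A twofold difference should read as about twofold, even with incomplete labelling.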